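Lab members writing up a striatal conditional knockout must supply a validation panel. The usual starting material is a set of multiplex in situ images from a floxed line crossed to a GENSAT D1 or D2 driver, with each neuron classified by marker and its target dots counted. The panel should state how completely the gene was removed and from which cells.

A quick tally can mistake depleted neighbors for normal cells and background dots for surviving expression. GENSAT Drd1-Cre can take the mRNA out of most accumbens shell D2 neurons, while probes against deleted exons can mark around a fifth of null cells.

1. Run conditional, Cre-negative and, where obtainable, germline-null sections together. Each neuron type needs its own independent ceiling and floor.
2. Confirm the probe's coordinates and amplify across the deletion by RT-PCR. Retained exons in a shortened transcript may still bind probe.
3. Choose brightness and dot-number cutoffs from the control and null, then hide genotypes for scoring. Accepting single dots inflates the positives.
4. Report (conditional − null) / (control − null) for the positive fractions of both types. A selective line retains almost nothing in targeted cells and almost everything in the others.
5. Drop single-cell-type claims if both decline, because the phenotype may depend on the joint loss.
6. Repeat for each allele, founder line and region. The warning rests on little evidence, and mRNA alone cannot distinguish early recombination from indirect downregulation.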